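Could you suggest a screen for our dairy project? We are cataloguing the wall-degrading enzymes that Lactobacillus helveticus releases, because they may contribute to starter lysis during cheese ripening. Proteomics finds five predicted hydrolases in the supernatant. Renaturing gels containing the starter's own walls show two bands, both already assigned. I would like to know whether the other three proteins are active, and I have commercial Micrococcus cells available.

I would put your effort into a less cross-linked derivative of the starter itself. Normal walls favour strongly lytic enzymes, probably because a tight mesh stays in place after limited cleavage. Micrococcus could lack wall features that your proteins need.

1. Look among penicillin-binding protein mutants for one whose muropeptide profile has shifted from oligomers towards monomers.
2. Collect it and the parent in exponential phase, then wash and autoclave both.
3. Extract half of each batch with trichloroacetic acid and wash thoroughly. Keep the rest untreated, because losing wall polymers can either abolish or improve digestion.
4. Cast four gels, one per preparation, at roughly 0.2% w/v, and load supernatants and extracts.
5. After electrophoresis, incubate for 72 hours at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton. Stain with 1% methylene blue in 0.01% potassium hydroxide.

This extrapolates from one Enterococcus enzyme, so let the parental gels tell you whether it helps. Assign new bands through mass spectrometry, deletion and complementation. Proteins that remain silent may simply refold badly.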